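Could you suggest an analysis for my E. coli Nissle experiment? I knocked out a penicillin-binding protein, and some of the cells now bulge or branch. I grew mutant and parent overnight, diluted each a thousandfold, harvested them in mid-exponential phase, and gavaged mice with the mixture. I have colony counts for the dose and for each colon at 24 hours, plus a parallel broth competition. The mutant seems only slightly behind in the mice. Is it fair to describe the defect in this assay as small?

Yes, provided the confidence interval agrees. A mild result for a shape mutant deserves suspicion when the animals received stationary cells, because the abnormality can disappear in an overnight culture and take much of the colonization defect with it. Your strains went through many doublings after dilution and were collected while growing. That source of underestimation is absent, and the standard analysis will do.

1. Work out the input ratio of mutant to parent from your dose plates, since branching can distort optical density.

2. Divide each colon's mutant-to-parent ratio by that input to get its competitive index.

3. Find the mean log index and its 95% confidence interval, treating each mouse as one replicate. Convert these back to a geometric mean and limits, and see whether the lower limit excludes a loss you would consider large.

4. Repeat the calculation for the broth. A similar shortfall there would suggest a general growth cost.

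If the interval is tight, write that the mutant has at most a modest disadvantage at 24 hours after exponential-phase inoculation.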